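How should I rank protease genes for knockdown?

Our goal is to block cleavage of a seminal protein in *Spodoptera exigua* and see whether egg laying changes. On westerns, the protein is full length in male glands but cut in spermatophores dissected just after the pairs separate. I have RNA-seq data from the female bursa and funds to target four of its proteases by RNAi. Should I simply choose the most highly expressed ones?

Best answer: Every cleaved sample has met secretions from both sexes, yet all your candidates are female. Cleavage can occur in spermatophores formed without her, implicating male proteases.

Before ordering anything, gently separate pairs five minutes into mating and let each male finish his spermatophore outside the female. Snap-freeze completed specimens, extract with protease inhibitors, and blot alongside natural spermatophores and virgin tracts of both sexes. If your protein is still cut, prioritise male reproductive tract proteases. This behaviour is documented for just one protein, so let your own blot decide.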